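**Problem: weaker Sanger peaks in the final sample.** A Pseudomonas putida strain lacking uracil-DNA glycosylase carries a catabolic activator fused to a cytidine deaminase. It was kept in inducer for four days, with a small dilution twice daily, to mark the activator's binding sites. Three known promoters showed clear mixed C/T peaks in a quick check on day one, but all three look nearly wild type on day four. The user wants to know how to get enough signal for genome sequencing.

The usual response is to rebuild the plasmid or induce for longer, on the reasoning that inherited edits can only accumulate. That reasoning assumes that edited cells grow as fast as the rest. Mutations can slow their carriers, and a harmless edit is lost along with costly ones in the same chromosome. Editing can therefore peak early and fall at every promoter, even with fresh inducer and mild dilutions. Selection is the probable cause, although it is unproven, and the pattern alone does not show that the construct has failed.

**Remedy**

1. Restart from uninduced stock and add inducer at an OD600 of about 1.0.
2. Dilute fivefold into fresh inducing medium every 12 hours.
3. Freeze pellets at 12, 24, 36 and 48 hours.
4. Sanger sequence several strong and weak targets, scoring the most edited base of each.
5. Submit the pellets from the time when editing is highest.

If you cannot run the series, harvest at 24 hours. That default may not hold for another host, enzyme or growth regime.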